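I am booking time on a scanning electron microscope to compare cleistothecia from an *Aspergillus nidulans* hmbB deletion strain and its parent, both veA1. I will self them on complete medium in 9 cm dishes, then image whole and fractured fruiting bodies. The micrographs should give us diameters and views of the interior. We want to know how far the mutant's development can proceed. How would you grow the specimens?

Most people would start with taped plates, but on those this mutant makes only barren or small, spore-poor cleistothecia. Simply removing the tape does not cure that. Your images could understate attainable diameter about twofold while the parent looked perfectly healthy.

Give both strains 40–45 mL of complete medium per dish, and leave room for free colony edges. Grow them at 37 °C in darkness, with lids on and never sealed. Collect from the perimeter, where a few mutant cleistothecia reach normal size, and image these as a separate class from the miniatures. Note volume, closure, age and position for each specimen. Even the large ones have poor spore viability, so keep some unfixed and plate thousands of counted ascospores before saying anything about fertility.

Why depth helps is unsettled. The mutant may need an intermediate degree of oxygen restriction. Alternatively, the extra agar may provide water and nutrients while the loose lid permits gas exchange. Your micrographs will not distinguish these ideas, and neither changes the recipe. Grow the specimens on deep, unsealed plates.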